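When a tagged molecule gathers somewhere, which part took it there? An overproduced mutant kinase fused to green fluorescent protein can pile up at the tips of cilia, suggesting faulty transport. With a red tag the pile-up disappears, possibly because only the green one self-associates when concentrated. A label's stickiness can pass for its carrier's behaviour.

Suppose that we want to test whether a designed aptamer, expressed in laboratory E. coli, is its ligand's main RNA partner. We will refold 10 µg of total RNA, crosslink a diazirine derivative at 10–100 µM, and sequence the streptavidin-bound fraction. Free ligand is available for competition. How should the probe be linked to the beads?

This design also infers a molecule's preferences from where a modified copy ends up, and any adhesive addition will contribute destinations of its own. The ligand stands for the kinase, and unrelated transcripts for the ciliary tips. Built-in desthiobiotin or its linker probably touches those transcripts weakly, with crosslinking securing the contacts. The aptamer could vanish into that background, and we would reject a good design.

Preinstalled desthiobiotin can conceal a target even when free ligand competes it away. The kinase needs some tag throughout imaging, whereas our probe needs one only at capture.

1. Make a compact alkyne probe and a matched version lacking the ligand.
2. Incubate for 30 minutes, irradiate at 365 nm for 15 minutes, and precipitate.
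3. Click with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for one hour at 37 °C. Tolerate losing about half.
4. Precipitate, denature and capture, then sequence triplicates against the ligand-free version.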